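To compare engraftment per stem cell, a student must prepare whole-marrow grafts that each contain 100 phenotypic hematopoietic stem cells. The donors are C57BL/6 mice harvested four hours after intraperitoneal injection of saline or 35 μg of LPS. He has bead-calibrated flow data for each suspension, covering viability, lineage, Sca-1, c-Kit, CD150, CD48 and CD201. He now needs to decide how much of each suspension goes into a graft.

**How should he calculate the volume?**

He should divide 100 by the concentration of live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets, noting CD201 expression separately.

**Why not use CD201 instead of Sca-1?**

LPS strongly suppresses CD201 by four hours without reducing the conventional count. If this hid half the cells, he would transplant twice the treated marrow needed and overestimate engraftment per cell.

**What should he verify first?**

Because evidence for stable counts is scant, he should confirm that totals per bone match, with extra CD201⁻ cells balancing the missing positives.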